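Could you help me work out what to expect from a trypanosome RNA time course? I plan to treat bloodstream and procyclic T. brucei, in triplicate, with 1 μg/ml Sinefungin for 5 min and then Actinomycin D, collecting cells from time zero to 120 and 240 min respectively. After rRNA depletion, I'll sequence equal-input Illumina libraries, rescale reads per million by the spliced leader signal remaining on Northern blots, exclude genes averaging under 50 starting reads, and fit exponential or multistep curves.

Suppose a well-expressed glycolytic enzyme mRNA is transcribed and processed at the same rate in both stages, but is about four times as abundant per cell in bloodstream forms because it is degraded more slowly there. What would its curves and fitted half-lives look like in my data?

You should see a shallower curve in bloodstream forms, with a fitted half-life roughly four times the procyclic one. If the half-lives were 15 and 60 min, for example, about 6% would remain after an hour in procyclics, against 50% in bloodstream forms. Simple decay would give straight lines on a log plot, while multistep decay would add an initial shoulder.

With equal production, abundance is proportional to lifetime, provided decay is much faster than dilution by growth. Normalising to time zero hides the abundance difference but preserves the slopes.

Could relative sequencing counts distort this? On their own they would make a stable mRNA appear to rise, but your spliced leader rescaling restores the decline in total mRNA. Transcript-specific library biases largely cancel against time zero, and a well-expressed gene will have ample reads over the first few half-lives, which define the curve. Northern noise will add scatter, but is unlikely to hide a fourfold difference in triplicates. A bloodstream half-life beyond 120 min would be less precisely estimated, though still clearly longer.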